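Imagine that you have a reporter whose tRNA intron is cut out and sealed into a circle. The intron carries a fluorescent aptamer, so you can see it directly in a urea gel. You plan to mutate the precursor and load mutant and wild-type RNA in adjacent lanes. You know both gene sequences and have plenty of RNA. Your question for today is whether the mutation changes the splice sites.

You will be tempted to use the gel as a ruler, so that a higher band means a moved cut and two bands mean two splice sites. But take the Broccoli-tagged fly leucine reporter. Add two A-U pairs to its anticodon-intron helix and the circle reproducibly slows, while the junction stays the same. Both mutant and wild type also run as doublets, with no alternative junction detected.

We don't know what causes that shift. The doublet could be two folds or two modification states, but those are only possibilities. And the evidence for the shift comes from one mutant on 10% TBE-urea gels. Your mutation may really move a cut, so here is how you find out.

Begin on paper. Assume the cuts stay put, and predict each circle's sequence and length. Remember that bases inserted inside the intron make a longer circle without any change in splicing.

Now reverse transcribe both RNAs and amplify with divergent primers, so that the product crosses the junction. Reverse transcriptase can travel around a circle repeatedly, so a ladder spaced by the circle's length supports circularity.

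Then comes the step that decides the matter. Sequence the junctions and align each to its own precursor. Has the circle gained exon bases? Has it lost intron bases? Either indicates altered boundaries.

If you have a doublet, test both bands before saying they share a junction. Your bulk read may represent only one, and linear intron wouldn't show up at all. Try cutting out the bands and sequencing them separately, remembering that nicked circles and carry-over can give matching reads without both bands being intact circles.

Without sequences, write only that migration differs for an undetermined reason. With different junctions, map the new boundaries. With matching junctions and equal predicted lengths, report an unexplained shift and no detected change in splice sites.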